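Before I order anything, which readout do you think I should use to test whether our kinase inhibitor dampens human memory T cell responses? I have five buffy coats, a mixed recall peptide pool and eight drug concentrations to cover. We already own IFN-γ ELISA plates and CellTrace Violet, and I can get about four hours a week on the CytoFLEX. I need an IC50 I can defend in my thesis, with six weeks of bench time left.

I'd use eight-hour intracellular IFN-γ staining. In longer cultures, IFN-γ from memory cells can trigger much more from MAIT, γδ and NK cells, so an ELISA IC50 could partly reflect inhibition of that amplification.

Freeze the PBMCs and screen all five donors in week one, looking for responses at least five times background. Then plate a million rested cells per round-bottom well, add inhibitor for an hour, and stimulate with about 1 µg/ml per peptide, adding brefeldin A for the last four hours. Use threefold drug dilutions with constant DMSO, ideally 0.1% or less, plus unstimulated and vehicle controls. Gate live CD3+ cells, then CD4 or CD8, then IFN-γ. Pilot one donor in week two to capture both plateaus.

Run each donor twice in weeks three and four. Fifty wells weekly should fit your CytoFLEX hours. Fit a four-parameter curve per donor and report the geometric mean IC50 with its 95% confidence interval, counting donors as your replicates. Report T cell viability from the same wells, because an examiner will ask whether the drug simply killed them.

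If positive events are too few, use your ELISA plates (300,000 to 500,000 cells in triplicate, 48 hours) and report a whole-PBMC IC50. Supernatants can be frozen and rerun. Include ELISA in the pilot to set the dilution and compare curves, since amplification with your pool is uncertain.

CellTrace Violet over six days is better if the kinase mainly controls proliferation, or if IFN-γ proves too weak. Otherwise, use it at three concentrations as confirmation in week five, leaving the last week for repeats.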